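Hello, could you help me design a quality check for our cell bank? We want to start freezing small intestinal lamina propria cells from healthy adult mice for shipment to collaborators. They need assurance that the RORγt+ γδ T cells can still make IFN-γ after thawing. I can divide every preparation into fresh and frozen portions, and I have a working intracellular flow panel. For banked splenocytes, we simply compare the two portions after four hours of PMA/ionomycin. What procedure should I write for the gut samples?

These gut cells show very little of their IFN-γ capacity unless they are primed, and IL-23 reveals more of it than IL-12. Your splenocyte test would leave both portions nearly negative, telling you nothing about freezing. IL-12 would miss some producers, especially those also making IL-17A, so damage to that subset could escape notice.

1. Divide each fresh or thawed portion among four wells in complete medium, with equal live cell numbers. Incubate at 37°C throughout. All concentrations below are final.
2. Add mouse IL-23 at 40 ng/mL to well A, your test well. Give B IL-12 at 20 ng/mL, and leave C and D unprimed.
3. Incubate for 3 hours, keeping transport inhibitors out.
4. Add PMA at 50 ng/mL and ionomycin at 750 ng/mL to A, B and C. Add monensin (GolgiStop, 1 µL/mL) to all four, and continue for 3.5 hours.
5. Wash with cold PBS and stain for viability, CD3 and TCRγδ. Fix and permeabilize with a transcription factor buffer, then stain RORγt, Tbet, IL-17A and IFN-γ.
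6. Within live RORγt+ γδ T cells, calculate 100 × (IFN-γ+IL-17A+ count + IFN-γ+IL-17A− count) / total count. Subtract D's percentage.
7. Compare thawed A with fresh A for each mouse. Give your collaborators the total, both subsets, live cell recovery and the stimulation conditions.

Fresh cells should show clear double producers in A and negligible IFN-γ in C. If A is negative, verify IL-23 activity and Tbet expression before rejecting a batch. IL-17A demonstrates activation, but it can appear even when priming has failed. Tbet-deficient cells, if available, provide a negative control.

Keep well B during setup, because IL-23's advantage has only modest support. The doses and times are workable but are not proven optima, and their performance after thawing is something your paired portions must establish. Validate separately before extending this check to lymph nodes, infected tissue or human samples.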